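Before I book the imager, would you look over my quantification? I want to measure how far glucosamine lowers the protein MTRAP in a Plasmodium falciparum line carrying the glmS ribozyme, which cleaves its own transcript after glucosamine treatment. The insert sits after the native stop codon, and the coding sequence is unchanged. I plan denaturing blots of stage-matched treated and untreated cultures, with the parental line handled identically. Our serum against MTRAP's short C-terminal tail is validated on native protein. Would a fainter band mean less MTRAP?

Yes, it would. The tail serum gives trouble when the degradation tag DDtm is fused to MTRAP's C-terminus. On denaturing P. falciparum blots it misses that fusion, so the band is lost while the protein remains.

Your insert is also at the far end of the gene, but it follows the stop codon and acts on the RNA. Nothing is added to the protein. Treated and untreated parasites both make MTRAP with its native tail, which your serum is already known to recognise.

Run the cultures as you describe, and image the blots within the linear range. Divide each MTRAP intensity by its lane's loading signal, then calculate knockdown as 1 − (treated / untreated). Do the same calculation for your parental pair, which shows any effect of glucosamine that is independent of the ribozyme.

Book the imager and use the tail serum for the whole experiment.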